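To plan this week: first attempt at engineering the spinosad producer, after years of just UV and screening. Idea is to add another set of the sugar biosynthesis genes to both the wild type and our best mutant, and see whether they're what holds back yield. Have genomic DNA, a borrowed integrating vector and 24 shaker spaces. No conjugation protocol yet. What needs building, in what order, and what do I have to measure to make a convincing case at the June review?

Start with conjugation this week, because getting DNA into Saccharopolyspora spinosa is your likeliest delay. Check that the vector has oriT and which integrase it uses, since phiC31 integration can be poor in this species. Test both strains' sensitivity to the selection antibiotic, start spore plates and freeze stocks.

Try the empty vector from E. coli ET12567/pUZ8002, with S17-1 as an alternative donor. Starting from a published S. spinosa protocol, compare spores with young mycelium at several donor ratios, on agar with 10 to 20 mM magnesium chloride. Overlay with your antibiotic and nalidixic acid after 16 to 20 hours, and allow two weeks at 28 to 30 °C. If two rounds fail, add 2 to 3 kb of chromosomal homology for single-crossover integration.

Meanwhile, build one cassette with gtt, gdh, epi and kre under ermE*. These rhamnose genes lie outside the main cluster, and the first two also supply forosamine. Duplicating that pair can raise yield, so it is a good shortcut if cloning drags. Build the forosamine set (spnN, spnO, spnQ, spnR and spnS, plus the transferase spnP) second, moving it up if your existing broths accumulate pseudoaglycone. Sequence the plasmids and confirm integration by PCR.

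Fill the 24 spaces with both backgrounds, each carrying empty vector or cassette, using three independent clones in duplicate. Compare the untouched parents with the empty-vector strains beforehand. Measure spinosyns A and D in whole-broth extracts by HPLC at 250 nm around days 7, 10 and 14, along with biomass and pseudoaglycones. Confirm increased expression by RT-qPCR, or a negative result will say little.

For June, you want a gain per unit biomass in two separate runs, counting clones as the replicates. A gain in both backgrounds means sugar supply still limits yield, while a gain only in the wild type suggests your mutant has already overcome it. Allow three to four months overall.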